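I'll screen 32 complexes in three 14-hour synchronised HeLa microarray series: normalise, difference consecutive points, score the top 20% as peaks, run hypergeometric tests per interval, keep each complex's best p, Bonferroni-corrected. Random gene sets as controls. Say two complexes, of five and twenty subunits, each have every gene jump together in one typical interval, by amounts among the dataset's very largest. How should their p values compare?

Once you threshold the differences, the size of a jump no longer counts. Both complexes score 100% peaks, so their p values depend on subunit number and the background peak fraction in that interval.

That background could differ from 20% if, for example, release from synchronisation moves many genes at once. However, you specify a typical interval, and both complexes face essentially the same background. Its effect doesn't cancel exactly, because the fraction is raised to different powers, but even at 30% the values would be roughly 2 × 10⁻³ and 3 × 10⁻¹¹, leaving the ordering intact.

Real subunits also differ from random genes in being co-regulated and often similarly abundant, so they are not independent draws. Size-matched random sets won't reproduce that correlation. This limits how literally you can read a tiny p as evidence of cell-cycle regulation, but it doesn't alter the calculation, and jumps this large are unlikely to be ordinary measurement noise.

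The twenty-subunit complex should therefore have by far the smaller p. With thousands of genes on the array and all subunits measured, expect roughly 0.2²⁰, or 10⁻¹⁴, against 0.2⁵, or 3 × 10⁻⁴, a gap of about ten orders of magnitude. A common Bonferroni factor preserves the ordering. Assuming roughly 14 intervals per series, the small complex reaches about 0.004 after correcting for intervals, but about 0.14 if you also correct for 32 complexes. The large one stays highly significant either way, which reflects its greater statistical power and doesn't imply tighter coordination.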